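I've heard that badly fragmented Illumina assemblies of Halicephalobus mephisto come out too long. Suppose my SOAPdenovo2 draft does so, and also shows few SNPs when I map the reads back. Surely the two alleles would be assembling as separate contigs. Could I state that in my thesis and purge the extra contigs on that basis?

No, those observations would justify neither the statement nor the purge. The effect itself is real. Shattered drafts of this worm exceed the reference length by about half, mostly through contigs under 1 kb, and show far too little heterozygosity. Separate assembly of alleles would fit, but it remains unproven, and other surplus sequence with few SNPs could look the same. These drafts also lack real sequence, which no purge can put back.

Document what you can measure. Give the total length at both 200 bp and 1 kb cutoffs, and give SNPs per base from BWA-MEM and BCFtools alongside GenomeScope's raw-read estimate. If the length drops steeply and the SNP rate is much too low, describe the draft as fragmented and expanded, and mention split alleles as a possible explanation.

Then replace it. Another k in SOAPdenovo2 may shatter too, so move to Platanus 1.2.4 with starting k = 21, u = 1 and a step between 2 and 30. Repeat both measurements and base the thesis on an assembly that passes.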